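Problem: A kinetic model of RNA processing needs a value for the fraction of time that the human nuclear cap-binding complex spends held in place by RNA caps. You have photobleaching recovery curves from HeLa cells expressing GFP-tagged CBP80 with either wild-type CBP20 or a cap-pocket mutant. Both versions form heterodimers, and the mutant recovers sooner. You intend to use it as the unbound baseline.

A quick calculation would overstate cap-dependent retention if the mutation also loosens a contact with a slow protein partner. Normal dimer formation does not exclude this. Before fitting, purify both complexes through CBP80 and compare endogenous partners, including RNA polymerase II, per recovered dimer across replicates. Confirm directly that your mutant has lost cap binding, since residual binding would make the estimate too low. Use it as a baseline only if cap binding is gone and partner association is preserved. Otherwise, test another substitution.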